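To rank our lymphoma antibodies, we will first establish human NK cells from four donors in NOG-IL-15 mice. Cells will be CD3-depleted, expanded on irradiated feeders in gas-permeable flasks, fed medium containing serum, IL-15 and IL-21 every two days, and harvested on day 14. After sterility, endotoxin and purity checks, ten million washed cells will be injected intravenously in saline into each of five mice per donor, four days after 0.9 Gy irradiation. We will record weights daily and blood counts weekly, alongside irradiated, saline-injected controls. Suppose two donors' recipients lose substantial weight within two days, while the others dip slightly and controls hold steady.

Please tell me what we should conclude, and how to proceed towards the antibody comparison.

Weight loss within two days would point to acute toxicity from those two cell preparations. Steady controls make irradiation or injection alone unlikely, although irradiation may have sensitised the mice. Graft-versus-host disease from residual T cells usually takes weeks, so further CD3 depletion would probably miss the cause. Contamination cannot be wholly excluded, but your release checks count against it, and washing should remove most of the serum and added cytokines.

Does washing also undo what those cytokines have done to the cells? It does not. After a fortnight in IL-15 and IL-21, they probably arrive activated and releasing inflammatory mediators, which could explain both the large losses and the slight dips. Injecting fewer would leave that state unchanged, and dropping donors could bias your ranking.

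You might expect NK cells to fail without cytokines, and only experimental results, so far limited, suggest otherwise. A rest of two to four days tends to prevent the early weight loss while preserving engraftment and antibody-dependent killing. Results from other laboratories are mixed, however, so check it in your own mice.

Apply your humane endpoints now. Then expand all four donors again, wash on day 12, reseed without any cytokines, and inject ten million viable cells on day 14. Pilot these beside unrested cells and irradiated controls, following daily weights and weekly NK counts. If weights hold and the cells persist, rank the antibodies within each donor using rested cells.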